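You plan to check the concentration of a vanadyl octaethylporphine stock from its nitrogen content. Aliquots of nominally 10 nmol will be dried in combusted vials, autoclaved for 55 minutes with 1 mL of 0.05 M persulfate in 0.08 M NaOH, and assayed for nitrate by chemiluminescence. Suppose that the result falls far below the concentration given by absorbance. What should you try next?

The assay relies on complete conversion by a mixture whose composition changes as it works. If one component runs out, recovery may reveal more about the recipe than about the sample.

Here the persulfate consumes about 0.1 M hydroxide as it decomposes, and only 0.08 M is supplied. Incomplete digestion would make the stock seem too dilute, and it would be easy to blame the water-repellent film and add an ultraviolet pretreatment.

Change the reagent first. Strongly alkaline persulfate converts nearly all the nitrogen in this dried pigment without irradiation, so inadequate base is the probable culprit, although the mechanism is unproven. Dissolve 1.35 g recrystallized potassium persulfate and 2.0 g NaOH per 100 mL. Add 1 mL to fresh dried aliquots and blanks, cap tightly, and autoclave for 55 minutes at 120°C. Divide blank-corrected nitrate by four to obtain moles of pigment.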